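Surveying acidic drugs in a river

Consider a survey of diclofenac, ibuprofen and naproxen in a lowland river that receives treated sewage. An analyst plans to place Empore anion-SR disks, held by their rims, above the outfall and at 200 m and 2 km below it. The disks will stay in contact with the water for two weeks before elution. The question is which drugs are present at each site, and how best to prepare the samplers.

A bare disk cannot be assumed to last the fortnight. Its structure can begin to fail after approximately one week in river water, hindering handling even when the extract remains measurable. Knowledge of this effect is anecdotal, and its occurrence outside the laboratory is unconfirmed.

The default precaution is to cover each disk with a 0.2 µm polyethersulphone membrane. With acidic herbicides, this produces no evident lag and negligible retention. For pharmaceuticals, verify both by following uptake from spiked water and analysing the membrane as well.

An analyst who needs the higher uptake rate of bare disks should first expose both kinds, from a single lot, at the site. A few of each are inspected, dried and eluted after 4, 7 and 14 days. Weakening of bare disks alone calls for covers or earlier retrieval, with screening over one to four days as a starting point that still awaits field validation. Weakening of both calls for shorter exposure and scrutiny of the conditioning and lot. If all remain sound, bare disks may be used.

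Without that local check, the two-week survey should use covered disks.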